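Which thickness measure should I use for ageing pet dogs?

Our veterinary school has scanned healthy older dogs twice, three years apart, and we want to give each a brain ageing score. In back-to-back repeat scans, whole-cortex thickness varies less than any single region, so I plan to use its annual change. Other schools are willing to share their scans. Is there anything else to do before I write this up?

Declaring the mean best now would overstate its advantage. Back-to-back scans share errors, and averaging also erases real differences in thinning. In healthy people, that loss roughly cancels the noise reduction, giving about typical regional reliability. Dogs need their own check.

Compare S/(S + E/4.5) across measures, where 4.5 is half your interval squared. Get S, the variance of annual percentage slopes, from dogs with at least four scans over more than four years. Get E by halving the variance of percentage differences between different-day rescans. Use several schools' data, since rankings are unstable.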